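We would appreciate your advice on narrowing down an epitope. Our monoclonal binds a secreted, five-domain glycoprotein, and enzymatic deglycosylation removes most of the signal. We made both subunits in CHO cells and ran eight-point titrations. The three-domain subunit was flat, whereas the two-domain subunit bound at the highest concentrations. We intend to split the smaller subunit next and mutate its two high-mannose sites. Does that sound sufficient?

Each curve reflects how one construct displays its sugars, which may shift with its boundaries even within CHO cells. Your flat subunit could therefore contain a domain that binds strongly alone, while the reactive one could be offering incidental glycans.

Assay all five domains beside the whole protein. In any that bind, disable every N-linked site individually, whether complex or high-mannose, and divide each mutant's titration area by the wild-type area. Rebuild the mutations that lower binding in the whole protein, separately and combined. Claim a site only if binding falls there too.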